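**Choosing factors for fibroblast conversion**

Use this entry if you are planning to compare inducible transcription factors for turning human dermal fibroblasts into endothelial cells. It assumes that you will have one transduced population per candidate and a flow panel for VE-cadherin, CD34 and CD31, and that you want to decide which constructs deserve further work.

A quick ranking from one culture setup could label a useful factor inactive. In human pluripotent cells, base medium or replating can shift endothelial conversion severalfold. That is reason to check in fibroblasts, though it may not carry over.

1. Induce one batch per factor in your usual medium, LaSR basal, mTeSR and plain DMEM/F12, so that no single medium decides the result.
2. In each medium, replate half the wells on day 2 and leave the others alone. This separates handling effects from medium effects.
3. Include uninduced controls, and match growth factors and prior maintenance, so that differences can be traced to the intended changes.
4. Count cells and score each marker separately on day 5. Markers need not rise together, and a higher percentage alone shows only greater purity.
5. If all arms are low, verify expression, since a silent construct says nothing about its factor. Then try other densities, longer induction and FGF2.
6. Rank candidates under their best conditions, and retire those that are expressed but stay low throughout.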